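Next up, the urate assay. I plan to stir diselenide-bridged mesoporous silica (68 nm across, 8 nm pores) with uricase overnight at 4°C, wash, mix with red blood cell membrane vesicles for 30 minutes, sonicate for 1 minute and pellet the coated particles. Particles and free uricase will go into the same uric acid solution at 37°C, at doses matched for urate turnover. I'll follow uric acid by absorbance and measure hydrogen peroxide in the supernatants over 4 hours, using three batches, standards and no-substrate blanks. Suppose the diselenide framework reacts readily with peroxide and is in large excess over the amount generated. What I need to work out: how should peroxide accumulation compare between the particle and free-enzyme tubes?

Uricase makes one hydrogen peroxide per urate oxidised, so with turnover matched, both tubes generate peroxide at the same rate. Any difference in accumulation reflects removal. The free-enzyme tube has no scavenger, whereas the particles carry a large excess of reactive diselenide.

Could the membrane coat keep peroxide away from the selenium? It would have to be nearly impermeable for hours, but peroxide is small and uncharged and crosses lipid bilayers readily, equilibrating across something this size in well under a second. Besides, the enzyme sits beneath the coat, so peroxide is made right beside the framework, and any that escapes can diffuse back. The coat will not mask scavenging.

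I expect similar uric acid curves but much less peroxide in the particle supernatants. With free uricase, peroxide should climb roughly in step with urate consumed and level off as substrate runs out. With particles, it should stay low, possibly near the no-substrate blanks, throughout the 4 hours.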